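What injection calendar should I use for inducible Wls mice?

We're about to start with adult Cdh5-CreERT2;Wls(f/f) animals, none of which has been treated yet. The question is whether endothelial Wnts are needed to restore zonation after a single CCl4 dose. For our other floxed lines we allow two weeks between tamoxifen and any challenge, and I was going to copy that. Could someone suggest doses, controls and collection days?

For your question, CCl4 has to come first. Deleting endothelial Wls two weeks ahead prevents visible damage, which suits a susceptibility experiment but gives you no repair to observe. A few hepatocyte layers stay Cyp2e1-positive in those mutants, but don't count on them to produce a ring of necrosis. Other zonation mutants can have reduced or unchanged injury, so always measure it directly.

Here is the calendar.

1. Set up four groups: mutants and Cre-only littermates, each receiving either CCl4 or vehicle. All start without prior tamoxifen.
2. On day 0, give CCl4 intraperitoneally at 1 μL per gram of body weight, diluted fourfold in corn oil, or give oil alone.
3. Then give every group tamoxifen intraperitoneally, 250 mg/kg daily for three days running.
4. Take blood on day 2. ALT and AST should rise similarly in the two CCl4 groups.
5. On day 5, stain for F4/80. Expect perivenous macrophage infiltrates in both injured genotypes.
6. On days 5, 7 and 15, stain for glutamine synthetase (GS), Cyp2e1 and E-cadherin. Controls recover their zonation. Mutants have almost no GS, a narrow Cyp2e1 zone and perivenous E-cadherin through day 15.
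7. Read each genotype against its own oil group. Deletion without injury gives that same pattern by two weeks, so these stains alone won't distinguish failed repair from a failure to maintain zonation.

Before committing the cohort, try your chosen schedule on roughly three mice per genotype, plus oil-treated mutants. Compare ALT/AST on days 1 and 2 and necrosis on day 2, and proceed if they match. If you try tamoxifen first and get less injury, reverse the order and check again. If a gap persists with CCl4 first, don't assign later differences solely to repair. If you have no animals to spare for a pilot, go straight to CCl4 followed by tamoxifen.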